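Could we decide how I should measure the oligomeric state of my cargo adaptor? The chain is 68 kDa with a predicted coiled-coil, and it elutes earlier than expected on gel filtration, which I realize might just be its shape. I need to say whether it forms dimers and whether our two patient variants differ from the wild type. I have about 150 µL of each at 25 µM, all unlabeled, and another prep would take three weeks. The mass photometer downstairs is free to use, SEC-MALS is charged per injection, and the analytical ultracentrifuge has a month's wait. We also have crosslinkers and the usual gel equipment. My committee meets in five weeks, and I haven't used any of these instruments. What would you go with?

I'd start with mass photometry this week. It measures mass independently of shape, needs no label, and should readily separate 68 from 136 kDa using a microliter or two of each protein.

Ask whoever runs it for an hour's training, and bring clean, filtered, detergent-free buffer. Calibrate with a standard such as beta-amylase, check a buffer blank, and record one-minute movies at about 10, 25 and 50 nM, with three independent dilutions per protein. Use low-binding tubes and keep the time after dilution consistent. Also compare an immediate reading with one after 30 minutes to catch slow dissociation. When calculating the fraction of chains in dimers, count each dimer event twice.

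The catch is that a weak dimer can fall apart at nanomolar concentrations, so seeing only monomers doesn't rule out dimerization. Likewise, if all three are fully dimeric, their affinities could still differ below that range.

If you see mostly monomer, or a difference worth confirming, pay for one SEC-MALS injection per protein, which tests the low micromolar range. Your stocks are 1.7 mg/mL, so about 50 µL each on an analytical Superdex 200 or Superose 6 should do, though confirm that with the operator. Load equal concentrations and look for mass changing across the peak, which suggests exchange. Book a slot for week two or three now.

Crosslinking is the cheap fallback. Try 1 to 2 µM protein with 0.1 to 1 mM BS3 for 30 minutes in an amine-free buffer, quench with Tris, and run a gel alongside a similarly treated monomeric control. Treat that as supporting evidence, especially if a variant changes a lysine. I'd skip the ultracentrifuge, since the wait leaves no time to repeat anything.

Set aside 70 µL of each for SEC-MALS before you begin, and start another prep now if you can, because a variant difference is much more convincing in two preps.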